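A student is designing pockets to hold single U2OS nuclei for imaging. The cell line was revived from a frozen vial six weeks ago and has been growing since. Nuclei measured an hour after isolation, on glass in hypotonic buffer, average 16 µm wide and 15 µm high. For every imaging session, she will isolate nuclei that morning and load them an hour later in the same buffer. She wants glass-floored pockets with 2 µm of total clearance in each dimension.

**1. When would measurements of fresh nuclei give the wrong pocket size?**

They can mislead when the device will receive isolated nuclei stored at −80 °C in 70% glycerol. Even back in their original buffer, such nuclei can stay smaller by about a quarter in width and a third in height. The design should then come from thawed samples.

**2. Does anything in her workflow call for that adjustment?**

No. Her nuclei are isolated on the morning of use and never enter storage. The frozen vial held intact cells, whose descendants have been dividing for weeks. The nuclei she measured and those she will load share the same handling, buffer, surface and timing, so her measurements apply directly.

**3. What dimensions should she draw?**

She should simply add her clearance, giving 16 + 2 = 18 µm across and 15 + 2 = 17 µm deep. As usual, she should check the spread of individual sizes and include larger pockets if needed. Scaling the design down would make it too tight.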